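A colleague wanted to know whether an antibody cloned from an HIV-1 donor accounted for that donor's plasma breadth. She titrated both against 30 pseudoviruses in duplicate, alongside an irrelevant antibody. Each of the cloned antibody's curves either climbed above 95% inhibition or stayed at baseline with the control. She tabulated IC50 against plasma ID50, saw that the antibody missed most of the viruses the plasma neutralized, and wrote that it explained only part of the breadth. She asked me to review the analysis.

Her choice of IC50 is right. That measure misleads when an antibody neutralizes only a fraction of each virus population, so that its curves level off near or below 50%. Viruses it really acts on are then scored as resistant, and a lower threshold, such as an absolute IC20 validated with control antibodies, is needed. Here, every responding curve passes 95%, and the others never leave baseline. There is no partial activity for a lower threshold to recover, so the usual analysis should go ahead.

1. Confirm that the duplicates agree and that the irrelevant antibody shows no dose response.

2. Fit each responding curve as y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, T is the plateau, m is the midpoint and h is the slope. Calculate IC50 = m × [50/(T − 50)]^(1/h). With T close to 100, this is nearly m.

3. Call a virus sensitive if inhibition reaches 50% within the tested range. Record the others as having an IC50 above the highest concentration.

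4. Cross-tabulate these calls against the plasma calls, using a cutoff fixed beforehand, such as ID50 above 100.

5. Calculate Spearman's correlation between IC50 and ID50, tying resistant viruses at the least potent rank. An antibody representing the main plasma specificity should give overlapping calls and a strong negative correlation.

6. Report breadth at IC50 and IC80, with each virus's maximum inhibition, so readers can see that the responding curves were complete.

7. Check the attribution with existing epitope-mutant pseudoviruses. Wherever plasma depends on this specificity, mutants resistant to the antibody should also lose plasma sensitivity.

Her conclusion stands as written. This antibody accounts for only part of the breadth, and the remainder could come from other specificities or from broader members of its own lineage.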